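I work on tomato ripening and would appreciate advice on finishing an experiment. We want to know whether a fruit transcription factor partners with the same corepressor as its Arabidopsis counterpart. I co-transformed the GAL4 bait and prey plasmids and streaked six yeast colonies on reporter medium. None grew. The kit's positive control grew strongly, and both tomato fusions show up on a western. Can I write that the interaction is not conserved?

Writing "not conserved" now could turn a sampling accident into an evolutionary claim. Zero of six is compatible with a responding fraction as high as 39%, and authentic partners sometimes light up only 5–20% of colonies. Your blot and kit control cannot exclude that. Nobody knows how widespread this behaviour is, so check your pair directly.

1. Take 100 colonies from plates without tryptophan and leucine, plus 100 for each empty-vector control. Keep every colony separate, since pooling disguises responders as marginal growth.
2. Patch each lightly onto that medium and onto X-α-Gal medium also missing histidine and adenine.
3. Around day four, count blue, growing patches as a fraction of viable ones, and compare with the controls using Fisher's exact test.
4. Repeat with a new transformation. A recurring excess indicates interaction, however many patches stay blank. Confirm a low fraction by pull-down, and do not read it as an affinity.

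If nothing responds among 100, write "not detected in yeast" and state the 95% upper bound of about 3%.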